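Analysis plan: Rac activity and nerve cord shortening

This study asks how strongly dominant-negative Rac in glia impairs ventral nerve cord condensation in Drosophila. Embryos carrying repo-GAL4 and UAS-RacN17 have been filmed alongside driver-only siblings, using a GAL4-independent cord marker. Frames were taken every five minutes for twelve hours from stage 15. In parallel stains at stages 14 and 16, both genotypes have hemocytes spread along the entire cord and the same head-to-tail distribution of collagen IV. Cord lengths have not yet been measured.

We will compare RacN17 embryos directly with their siblings. This transgene gives a misleading answer when it is expressed in hemocytes as a substitute for removing them. Those cells then remain in the head and overload it with collagen IV, and the accompanying damage inflates their apparent importance. Here the transgene is in glia, hemocytes disperse normally, and collagen has its usual distribution. That source of bias is absent, and no hemocyte-free group is needed.

The analysis will proceed as follows.

1. Movies will be coded so that the person measuring them does not know the genotype. They will be aligned by developmental age, using features other than the cord. A movie will be excluded only for a technical failure, such as the cord drifting out of view.

2. We will trace the cord's midline and mark its tail in each frame. The first three hours or so, when shortening is normally rapid and directed toward the head, will be summarized separately from the following nine hours of slower, symmetric shortening.

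3. Any gut or cord abnormalities will be tallied by genotype. Embryos with kinked or broken cords will be presented separately, because their lengths also reflect injury.

4. Each embryo will contribute one value of S = (initial length − final length)/initial length for each phase and one for the whole recording.

5. The primary outcome will be 1 − mean S(RacN17)/mean S(sibling) over the whole recording. We will obtain a 95% confidence interval by resampling embryos within each genotype, and we will plot every embryo.

The outcome will be reported as the proportion of normal shortening lost when glia express dominant-negative Rac. The values for each phase will be secondary outcomes, showing whether the impairment arises early, late or throughout condensation.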